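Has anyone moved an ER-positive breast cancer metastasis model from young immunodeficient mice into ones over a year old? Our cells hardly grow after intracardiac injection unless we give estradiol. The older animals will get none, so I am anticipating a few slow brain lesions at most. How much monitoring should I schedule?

Schedule enough for substantial disease throughout the body. Needing estradiol in young mice is not a permanent trait of your cells. Old hosts can sustain brain and extracranial metastases without it, even with their ovaries removed, and with a susceptible line nearly every animal may be affected.

Image head and body separately from the start, continue for several months, and define humane endpoints for systemic burden, which may arrive before your brain readout. Check the organs at necropsy. The evidence comes mostly from one FGFR1-amplified line, so try yours in a small aged cohort and plan from those rates.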